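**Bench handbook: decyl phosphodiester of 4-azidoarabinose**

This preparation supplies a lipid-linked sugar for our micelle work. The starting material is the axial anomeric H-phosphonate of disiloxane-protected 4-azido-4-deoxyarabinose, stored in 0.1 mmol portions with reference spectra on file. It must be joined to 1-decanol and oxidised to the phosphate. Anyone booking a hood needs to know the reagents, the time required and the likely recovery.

1. Use 2,6-lutidine for both coupling and oxidation. Pyridine, the customary solvent, can attack the anomeric carbon and expel the activated phosphorus group, diverting much of the sugar into an N-glycosyl pyridinium salt. Lutidine is more hindered, although its yield advantage has not been quantified.
2. Remove water, which consumes the activator, by co-evaporating one portion with toluene and drying it under vacuum overnight.
3. Stir it with 0.5 mmol of decanol in 2 mL of dry lutidine for ten minutes. Add 0.45 mmol of pivaloyl chloride dropwise at room temperature.
4. Reserve about 22 hours and follow aliquots by ³¹P NMR. Proceed as soon as coupling finishes, because further standing opens the disiloxane.
5. Oxidise at 0 °C for one hour with 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water. Displacement could also happen here, so avoid stock oxidiser containing pyridine.
6. Quench with thiosulfate in triethylammonium bicarbonate buffer, extract with chloroform and purify on silica (0–10% methanol in chloroform, 1% triethylamine). A final buffer wash gives the stable salt. Expect roughly 40%.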